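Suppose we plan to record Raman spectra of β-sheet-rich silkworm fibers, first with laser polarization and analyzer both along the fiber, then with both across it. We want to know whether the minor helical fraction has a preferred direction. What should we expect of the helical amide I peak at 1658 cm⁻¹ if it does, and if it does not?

Each polarization records summed scattering. Therefore P = (I∥ − I⊥)/(I∥ + I⊥), calculated from peak heights, equals ΣwᵢPᵢ, where wᵢ is each contributor's share of the combined intensity. Random helices give zero, but so can opposing contributions or particular tilts. Either arrangement could thus leave 1658 cm⁻¹ unpolarized.

In recluse spider ribbon silk, that band is unpolarized while other helix-associated bands are polarized. Silkworm silk may differ, so check P at 1266 and 1416 cm⁻¹ too. If only these two are polarized, call orientation unresolved. Report no detectable helix alignment only when all three are near zero.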